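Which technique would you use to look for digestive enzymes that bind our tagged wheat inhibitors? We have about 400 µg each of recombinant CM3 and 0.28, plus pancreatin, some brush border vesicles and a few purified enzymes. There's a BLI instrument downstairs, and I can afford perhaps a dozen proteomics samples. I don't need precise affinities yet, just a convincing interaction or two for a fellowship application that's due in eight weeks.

I would use pull-downs with mass spectrometry, then confirm by BLI. Start BLI on your purified enzymes now, since it could deliver a result first. Include α-glucosidase, because recombinant CM3 can fail to inhibit amylase and trypsin, yet may inhibit this enzyme, at least when made in human cells.

Use 10 to 20 µg of bait per pull-down. Run CM3, 0.28 and an unrelated tagged protein in triplicate against vesicles solubilised in 1% dodecyl maltoside, with three brief washes. Watch for the brush border α-glucosidases, sucrase-isomaltase and maltase-glucoamylase, as plausible but unproven CM3 partners. Analyse pancreatin pull-downs by gel, spending your last three samples on specific bands. Keep pancreatin cold and add AEBSF to protect the bait, but include an untreated comparison because it can mask protease binding.

For BLI, capture inhibitor by its tag and try 30 nM to 3 µM enzyme, subtracting a control protein sensor. Submit proteomics by week three, and back your best hit with an inhibition assay, which also works if immobilisation hides the binding site.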